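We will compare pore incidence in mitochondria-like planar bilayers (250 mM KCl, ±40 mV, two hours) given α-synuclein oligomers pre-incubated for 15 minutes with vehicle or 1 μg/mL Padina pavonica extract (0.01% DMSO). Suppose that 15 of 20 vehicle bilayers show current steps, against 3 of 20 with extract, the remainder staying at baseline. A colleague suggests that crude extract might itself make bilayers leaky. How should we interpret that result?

Planar bilayer recording was developed for defined lipids and purified channel formers. It relies on a membrane that stays electrically tight, and on additives that do not conduct by themselves, so that current steps can be assigned to the protein. A crude seaweed extract is not guaranteed to meet that condition, because it can contain fatty acids, pigments and polyphenols that enter membranes. The colleague's suggestion is therefore reasonable in principle.

Its direction and size can be judged from the recordings, however. Leakiness would add current, causing drift, noise, extra steps or rupture in the extract group. That group instead shows fewer events, and 17 of its 20 bilayers remain at baseline. To create false protection, a leak would have to be large and noisy enough to conceal pore steps, which is incompatible with those quiet traces. At most, the extract could have caused some of the three remaining events, in which case its inhibition of oligomer pores is being underestimated. The DMSO, at 0.01%, is very low and is matched by the vehicle.

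The method also assumes that the membrane is equally receptive in both groups. Extract components could alter lipid packing and hinder insertion, rather than acting on the oligomers during pre-incubation. That would still be a real reduction in pore formation, so it limits only the claim about mechanism.

The result should be read as the extract suppressing oligomer-induced pore activity, with incidence falling from 75% to 15%. This is an 80% relative reduction and is well beyond plausible chance variation (Fisher's exact test gives p below 0.001). Extract-induced leakiness cannot explain it. Extract-only bilayers could help assign the three residual events, but the conclusion does not depend on them.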